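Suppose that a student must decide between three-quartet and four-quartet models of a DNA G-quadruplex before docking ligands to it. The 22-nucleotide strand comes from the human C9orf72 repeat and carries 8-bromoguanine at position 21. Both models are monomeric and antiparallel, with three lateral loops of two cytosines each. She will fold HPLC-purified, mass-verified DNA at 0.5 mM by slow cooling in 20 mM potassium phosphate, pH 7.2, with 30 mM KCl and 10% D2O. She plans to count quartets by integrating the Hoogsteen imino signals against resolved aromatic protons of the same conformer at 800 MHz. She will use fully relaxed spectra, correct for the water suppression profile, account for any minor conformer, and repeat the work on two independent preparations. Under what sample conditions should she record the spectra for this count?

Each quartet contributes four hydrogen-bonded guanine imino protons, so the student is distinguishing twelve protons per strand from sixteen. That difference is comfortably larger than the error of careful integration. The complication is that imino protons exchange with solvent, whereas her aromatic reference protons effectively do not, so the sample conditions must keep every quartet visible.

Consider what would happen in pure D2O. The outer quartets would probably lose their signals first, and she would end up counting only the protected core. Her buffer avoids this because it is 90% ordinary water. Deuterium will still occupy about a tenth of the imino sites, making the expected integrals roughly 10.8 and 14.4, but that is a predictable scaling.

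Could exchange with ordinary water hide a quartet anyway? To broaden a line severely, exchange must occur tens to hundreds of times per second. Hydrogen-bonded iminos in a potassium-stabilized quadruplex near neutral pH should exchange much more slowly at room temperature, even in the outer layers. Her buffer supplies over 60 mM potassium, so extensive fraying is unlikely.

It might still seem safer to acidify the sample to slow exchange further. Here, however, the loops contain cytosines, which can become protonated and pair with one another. Might that already be happening at pH 7.2? Pairing stabilizes the extra proton, so a pair resting on an outer quartet could be partly protonated even near neutrality. Switching between its charged and neutral forms would move the resonances of the guanines below, and at an intermediate rate could erase their iminos without any exchange with water. A neutral count of twelve might therefore come from four quartets, however carefully she integrates.

The way to expose this is to drive the protonation towards either extreme. Acid could favour another structure during folding, so she should fold at pH 7.2 first and adjust the pH afterwards without reheating. She should then record at 25 °C in steps from roughly pH 4.5 to 9, including several below 6, and use the resolved aromatic peaks to verify that the same conformers remain in the same proportions. Within the range where they do, she should count from the fullest imino spectrum, probably an acidic one, and divide by 0.9.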